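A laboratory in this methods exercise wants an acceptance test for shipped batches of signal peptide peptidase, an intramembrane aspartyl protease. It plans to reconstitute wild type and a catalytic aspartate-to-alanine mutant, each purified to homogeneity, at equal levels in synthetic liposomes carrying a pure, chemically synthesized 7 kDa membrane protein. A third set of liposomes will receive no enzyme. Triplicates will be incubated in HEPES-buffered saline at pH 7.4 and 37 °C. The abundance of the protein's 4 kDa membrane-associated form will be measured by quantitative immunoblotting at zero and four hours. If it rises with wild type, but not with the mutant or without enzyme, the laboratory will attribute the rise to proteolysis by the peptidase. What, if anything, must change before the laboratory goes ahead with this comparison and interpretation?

I need to see whether anything other than cleavage by the peptidase could raise the 4 kDa signal only in the wild-type liposomes.

A contaminating protease is my first candidate, since the enzyme-free control would not reveal one. But both proteins are purified to homogeneity, and the mutant controls for trace activity carried through purification. A contaminant would have to be both undetectable and specific to the wild-type preparation, which is possible but remote.

Could the short form accumulate without being cut from the precursor? In cells, I would worry about altered synthesis, turnover or trafficking, or activation of a second protease. Here there are only synthetic liposomes, purified enzyme and a pure synthetic substrate, so that machinery is absent. Any truncated material left from synthesis would be present at time zero, and spontaneous breakdown at 37 °C would also occur in the controls.

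Could the band reflect a change in membrane association or antibody recognition? Recruitment would need an existing pool of 4 kDa material, which the pure 7 kDa substrate does not supply. Binding alone is unlikely to produce a smaller band on a denaturing gel, and the mutant, present at the same level, controls for the general effects of adding a membrane protein.

The mutant might differ subtly in folding or orientation, but that would not provide another way for wild type to generate a fragment. Likewise, the fragment and precursor may transfer to the blot differently, but the comparison follows the same fragment across times and conditions. Poor reconstitution or an unsuitable substrate could give no signal, yet neither would produce the specified positive result.

I conclude that nothing must change. A reproducible rise with wild type, absent with the catalytic mutant and without enzyme, can be attributed with high confidence to proteolysis by the peptidase, and the laboratory should go ahead as planned.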